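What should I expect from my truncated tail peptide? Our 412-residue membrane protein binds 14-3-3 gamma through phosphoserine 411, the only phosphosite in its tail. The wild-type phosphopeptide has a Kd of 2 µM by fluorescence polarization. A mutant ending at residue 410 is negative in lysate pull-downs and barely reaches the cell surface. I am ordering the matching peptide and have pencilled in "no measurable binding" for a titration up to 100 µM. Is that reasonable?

Cellular binding signals depend on both phosphorylation and affinity. When only the residue after the phosphoserine is deleted, moderate losses in each can mimic a knockout, although the synthetic phosphopeptide still binds reasonably well.

Your mutant, however, ends at 410, so phosphoserine 411 is itself gone. Synthesis has no phosphate to restore, and 14-3-3 has lost its main anchor. Your prediction is the right one. Run the titration as planned with wild-type phosphopeptide as the positive control, and if the curve stays flat, report no detectable binding up to 100 µM.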